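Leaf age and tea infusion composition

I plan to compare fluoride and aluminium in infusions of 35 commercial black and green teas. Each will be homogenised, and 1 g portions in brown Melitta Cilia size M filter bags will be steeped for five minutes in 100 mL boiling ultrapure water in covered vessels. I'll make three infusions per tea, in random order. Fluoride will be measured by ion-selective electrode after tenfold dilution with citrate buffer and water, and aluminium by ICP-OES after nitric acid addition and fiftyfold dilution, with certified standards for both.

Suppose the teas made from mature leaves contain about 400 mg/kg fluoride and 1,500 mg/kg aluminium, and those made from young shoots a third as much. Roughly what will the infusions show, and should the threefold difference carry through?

Let's start with the ceiling. With 1 g in 100 mL, complete extraction of mature leaf would give 4 mg/L fluoride and 15 mg/L aluminium. Fluoride dissolves readily, so we might recover roughly 70 to 90% in five minutes. Much of the aluminium stays bound in the leaf, so we expect roughly 25 to 40%.

Could the bags add enough of either element to flatten the comparison? A young-shoot infusion should contain around 100 µg fluoride and 170 µg aluminium. To pull the ratio from 3 down even to 2.5, each bag must add a third of those amounts. For a bag weighing roughly half a gram, we would need about 70 mg/kg of releasable fluoride or 110 mg/kg of releasable aluminium. That is a lot for unbleached beverage filter paper, and a few micrograms per bag is more plausible. Steeping an empty bag as the procedural blank would put a number on it.

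We might also wonder whether mature and young leaves release different fractions. Mature leaf would have to extract only a third as efficiently to erase the difference. With homogenised material and a large excess of boiling water, modest differences are much likelier, especially for fluoride.

So we expect roughly 3 to 3.5 mg/L fluoride and 4 to 6 mg/L aluminium from mature leaves, against about 1 to 1.2 and 1.3 to 2 mg/L from young shoots. Both remain measurable after your dilutions, and the threefold difference should carry through approximately, with more scatter for aluminium.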